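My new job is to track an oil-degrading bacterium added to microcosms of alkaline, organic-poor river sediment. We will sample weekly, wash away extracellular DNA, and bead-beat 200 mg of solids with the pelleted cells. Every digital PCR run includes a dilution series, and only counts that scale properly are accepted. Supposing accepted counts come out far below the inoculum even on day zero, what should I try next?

Most people would suspect PCR inhibitors, but counts that scale with dilution argue against them.

I'm more interested in what else is present at the moment of release. Bulk material kept for completeness can withhold more target than it delivers, perhaps through adsorption or physical protection, though that is unproven. Adding more sample could then make matters worse.

In my tubes that material is sediment, and any DNA it costs me would look like death of the inoculum. I could write off a strain that was surviving perfectly well.

My next move is to separate cells before lysis, because even this modest load can reduce intracellular yield. I'll wash once with 800 µL and twice with 400 µL of 0.12 M sodium phosphate, pH 8, clearing at 500×g each time. I'll spin the pooled washes at 10,000×g for 30 minutes and beat only that pellet.

Not every lab sees a benefit, and soils can favour keeping the solids. So I'll spike fresh sediment with counted cells and compare pellet, solids and both in matching buffers. If the pellet alone outperforms the mixture, I'll switch, extracting solids separately to follow cells that attach later.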